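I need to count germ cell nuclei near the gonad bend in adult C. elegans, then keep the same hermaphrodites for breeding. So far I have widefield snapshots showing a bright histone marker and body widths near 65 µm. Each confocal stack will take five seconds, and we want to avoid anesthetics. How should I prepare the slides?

Mix 30 µm polystyrene beads into cold 30% w/v Pluronic F127, surround the worms with it, press the coverslip down onto the beads, and let it warm. Flattening adults to about half their width supplies enough friction to limit movement to 1–2 µm per stack. Expect roughly 120 µm with gel alone and 24 µm with 40 µm beads. Ten minutes is well tolerated, and buffer releases them afterward. Labs report mixed success, so check a short time-lapse and compare recovered animals with unmounted siblings.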